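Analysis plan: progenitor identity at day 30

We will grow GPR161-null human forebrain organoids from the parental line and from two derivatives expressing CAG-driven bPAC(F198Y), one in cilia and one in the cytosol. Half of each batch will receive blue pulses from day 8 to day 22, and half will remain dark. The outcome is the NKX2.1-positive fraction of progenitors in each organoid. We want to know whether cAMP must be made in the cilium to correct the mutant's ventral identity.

Both illuminated bPAC groups will be analysed as active treatments and are predicted to lose ventral progenitors. Prolonged cAMP elevation can dorsalise this mutant from either compartment, so using the lit cytosolic group as a negative control could conceal rescue. For each line, we will subtract the lit ventral fraction from the dark fraction, with the parent revealing effects of light alone. We will compare the two constructs' reductions through a construct-by-light interaction and its confidence interval. Because published evidence is limited, we will estimate both magnitudes without assuming equal potency.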